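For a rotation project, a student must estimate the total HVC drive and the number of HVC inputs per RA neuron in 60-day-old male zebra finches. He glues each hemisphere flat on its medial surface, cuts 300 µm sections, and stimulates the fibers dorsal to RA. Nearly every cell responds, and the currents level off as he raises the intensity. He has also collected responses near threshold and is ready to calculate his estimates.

**1. Does a plateau show that he has recruited all of a cell's HVC inputs?**

No. It shows only that he has recruited the available ones. HVC and RA sit at similar distances from the midline, but axons between them can pass outside his section. No stimulus recovers those fibers, so both estimates may be too low.

**2. What should he change, and how will he know it helped?**

He should seat the medial surface on a slope of roughly 26°, with the dorsal side lowest, so that the blade follows the tract more closely. Evidence for that exact value is slim. He should therefore slice one side of each pilot brain each way and record under matching conditions. Bigger maximal currents alongside similar single-fiber currents mean more connections survived. Without that improvement, he should check the slope's direction and explore adjacent angles.

**3. How does he then obtain a count?**

With the plane standardized, he calculates N = maximal current / mean single-fiber current at that age. The numerator must stay constant when stimulation triples. The denominator uses successful trials where 25–75% fail. Assuming currents add linearly, N is a floor on the true number.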